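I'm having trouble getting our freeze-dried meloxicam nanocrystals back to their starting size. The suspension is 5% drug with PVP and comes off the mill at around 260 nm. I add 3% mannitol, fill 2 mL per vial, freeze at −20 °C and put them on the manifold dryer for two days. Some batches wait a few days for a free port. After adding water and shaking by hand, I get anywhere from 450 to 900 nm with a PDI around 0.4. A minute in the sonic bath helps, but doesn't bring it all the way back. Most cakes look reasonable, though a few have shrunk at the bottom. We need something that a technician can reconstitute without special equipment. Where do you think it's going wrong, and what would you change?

My best bet is aggregation during freezing and drying, with too little amorphous protectant. Mannitol crystallises, giving a handsome cake but little separation between particles, and slow freezing at −20 °C crowds them together. Recovery with sonication fits that. The shrunken bases suggest some meltback or collapse too, and waiting at −20 °C may add aggregation because the concentrated phase can remain mobile.

Replace the mannitol with trehalose or sucrose, comparing 5% and 10%. Fill 1 mL, freeze in liquid nitrogen or at −80 °C, and store waiting vials at −80 °C. Load them hard frozen, aiming for about 0.1 mbar or lower. These sugars collapse near −30 °C, so insulate the vials initially and avoid overloading. If they still shrink, borrow a shelf dryer and run primary drying with the product around −35 °C, then finish at 25 °C.

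To locate the damage, size one batch just before freezing, after freezing and thawing, and after drying, including your current recipe. Growth before freezing points to weak stabilisation, after thawing to freezing damage, and only after drying to the dryer or insufficient sugar.

If sugar alone falls short, add about 0.1% docusate sodium or 0.5% poloxamer 188, as your dosing route allows. Judge everything by the technician's method: add water, wait two minutes and shake for 30 seconds, aiming for within about 20% of starting size and PDI below 0.25.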